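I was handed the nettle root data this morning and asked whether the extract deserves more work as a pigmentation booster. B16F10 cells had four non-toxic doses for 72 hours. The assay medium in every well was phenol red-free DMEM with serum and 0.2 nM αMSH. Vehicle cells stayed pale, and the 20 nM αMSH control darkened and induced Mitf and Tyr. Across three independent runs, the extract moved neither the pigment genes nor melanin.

When would I distrust flat results like these? I would worry if the cells had seen only extract, because without keratinocytes there is no incoming αMSH for a potentiator to amplify. But this medium already supplies a little, and the pale vehicle cells and responsive control show there was room for an increase. The extract had its chance to amplify that signal.

I will calculate fold changes against vehicle as usual, record no stimulation at these doses in this medium, and recommend moving on. No extra experiment is called for.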